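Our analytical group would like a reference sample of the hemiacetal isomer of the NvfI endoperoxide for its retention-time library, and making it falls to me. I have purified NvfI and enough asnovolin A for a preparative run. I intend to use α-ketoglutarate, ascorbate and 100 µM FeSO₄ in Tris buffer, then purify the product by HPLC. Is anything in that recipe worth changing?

Added iron is a problem when one wants NvfI's natural endoperoxide or is trying to establish the enzyme's function, because the supplemented reaction gives the hemiacetal instead. But the hemiacetal is exactly what I have been asked for, and it is stable enough to isolate. Omitting the iron would leave me mainly with the endoperoxide, which is no use for this request.

The two share a mass, so I will confirm the purified sample by NMR, as for any reference compound. I am keeping the 100 µM FeSO₄ and running the preparation as planned.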